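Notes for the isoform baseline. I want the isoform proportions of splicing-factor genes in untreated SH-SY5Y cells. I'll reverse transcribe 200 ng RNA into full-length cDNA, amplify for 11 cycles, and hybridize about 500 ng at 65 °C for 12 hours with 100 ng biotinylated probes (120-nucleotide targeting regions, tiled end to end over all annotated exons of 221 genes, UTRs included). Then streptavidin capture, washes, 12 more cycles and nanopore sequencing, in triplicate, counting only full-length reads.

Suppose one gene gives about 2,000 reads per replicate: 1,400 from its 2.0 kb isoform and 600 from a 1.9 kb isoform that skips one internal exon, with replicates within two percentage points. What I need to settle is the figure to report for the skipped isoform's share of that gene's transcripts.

I get 600 out of 2,000, or 30%, but agreement between replicates would not reveal a shared bias, so I'll check the handling.

Could the probes favour the longer isoform? It offers roughly 17 binding sites against 16, and a few bound probes suffice for capture. Biotin and streptavidin act alike on both, and the washes should strip a probe only partly matched at the skipped exon while leaving the rest attached. Heating at 65 °C may nick some DNA or let the isoforms cross-anneal, and tube walls may adsorb some, but none of this should appreciably favour either.

Could copying favour the shorter one? Reverse transcriptase drop-off, 23 PCR cycles, cleanup beads, pore loading and the full-length filter all have length preferences, but these molecules differ by only 5% and share their ends. An unusually structured exon could matter, though nothing suggests one. Even a 10% net recovery advantage would move the true share by only about two points, and 100 missing bases are easy to recognise in nanopore reads.

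I would report the skipped isoform as about 30% of that gene's transcripts, measured from captured full-length reads, with the replicate range alongside and no capture correction.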